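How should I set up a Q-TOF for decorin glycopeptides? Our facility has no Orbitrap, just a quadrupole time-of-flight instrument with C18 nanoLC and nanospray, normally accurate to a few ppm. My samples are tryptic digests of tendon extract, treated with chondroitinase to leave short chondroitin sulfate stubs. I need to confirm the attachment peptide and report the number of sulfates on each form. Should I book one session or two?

Book one, entirely in positive mode. It is tempting to add a negative run to protect the sulfates, but their heavy loss happens in the collision cell. Gentle ionization appears to remove few. Your beam-type CID behaves much like HCD, so let the fragments identify the peptide and let the survey scan count sulfates. Negative spectra give poor peptide coverage, and alternating polarities reduces sampling.

Use a low stable spray voltage and mild transfer settings. Search with the entire glycan as a neutral loss, requiring three or more b/y ions, the bare peptide and m/z 362.11. Subtract the peptide, other modifications and adducts from the neutral monoisotopic precursor mass. Match the remainder within 10 ppm of precursor mass to 993.2809 + 379.1115k + 79.9568s, where k is extra disaccharides beyond the hexasaccharide and s is sulfates.

Support for this comes from a single setup, so verify your own. Decorin should show roughly one sulfate per GalNAc near the linker. Lighter forms that exactly coelute with heavier ones suggest source loss. If they are prominent, soften the settings and treat counts already obtained as lower bounds.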